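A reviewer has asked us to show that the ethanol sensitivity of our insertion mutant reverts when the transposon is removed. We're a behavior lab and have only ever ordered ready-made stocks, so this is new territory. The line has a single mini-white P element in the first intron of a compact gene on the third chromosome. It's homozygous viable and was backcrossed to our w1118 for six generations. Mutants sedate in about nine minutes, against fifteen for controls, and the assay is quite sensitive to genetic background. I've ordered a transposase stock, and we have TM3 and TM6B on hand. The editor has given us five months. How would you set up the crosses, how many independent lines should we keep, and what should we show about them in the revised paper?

I'd recover precise excisions by loss of eye color and keep three independent, sequenced lines, all in your w1118 background. Five months is enough if you start crossing your balancers into that background now.

At 25°C, cross mutant virgins to transposase males. Collect sons carrying both the insertion and the marked transposase chromosome, which usually have mottled eyes. Set up 50 to 100 singly with w; TM3/TM6B virgins. From each vial, take one white-eyed, balanced son lacking the transposase marker, since brothers may share an event. Cross him to balancer virgins again, then intercross offspring carrying the same balancer to make homozygotes. This assumes a marked third-chromosome transposase. If yours is on the second, put the insertion over a balancer in the mottled males so you can't mistake the other homolog for an excision. Check for marker clashes too, especially Sb.

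Establish 20 to 30 lines and PCR across the insertion site in homozygotes. Sequence those with wild-type-sized bands alongside w1118, because white eyes also arise from partial excisions and flanking deletions. Expect to reach this point in about ten weeks.

A line with a clean junction can still carry a small indel a kilobase or two away, which could mask reversion. How often is unknown, so for your three finalists, sequence overlapping amplicons covering the gene, its promoter and at least 2 kb on each side of the site. Compare with the parental insertion stock to exclude existing polymorphisms, and replace any line with a confirmed new change.

Males don't normally recombine, so the third chromosome stays largely matched, but the others can come from the tool stocks. Replace those using your backcrossed balancers and w1118, ideally tracking the second with a marker. Carry an unexcised insertion through parallel crosses as a control. If one line behaves oddly or background differences persist, backcross further while time allows.

In the paper, show the scheme, junction sequences and the span verified, restored transcript by RT-qPCR, and sedation times for w1118, the mutant and each revertant, tested blind and together over several days. Mini-white itself can affect ethanol sedation, and revertants lose it, so include an unrelated mini-white insertion in the same background. A white-eyed imprecise excision that still disrupts the gene and remains sensitive answers that objection particularly well, so keep any you find.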